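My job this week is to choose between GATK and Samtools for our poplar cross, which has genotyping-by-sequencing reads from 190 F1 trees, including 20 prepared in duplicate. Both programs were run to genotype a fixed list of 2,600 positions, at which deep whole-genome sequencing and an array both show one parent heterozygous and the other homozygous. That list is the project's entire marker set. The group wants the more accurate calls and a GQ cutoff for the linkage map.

Is comparing errors at shared, segregating markers enough? It misleads when callers discover their own sites, because one that overcalls heterozygotes can turn many monomorphic positions into rare-allele SNPs that never enter the comparison. Here, though, both programs genotyped the same fixed positions, each independently known to segregate. Neither file contains monomorphic sites, so the ordinary comparison covers everything we will use.

I'll go ahead with it. Every marker is AA×Aa, so an offspring called aa is an error, and the other two genotypes should occur about equally often. For each program, over a range of GQ cutoffs, I'll record the calls retained, the impossible homozygotes and the disagreements between duplicate libraries. The duplicates are useful because a false heterozygote is still a legal genotype in this cross.

GQ scales differ between programs, so I'll compare them at similar numbers of retained calls. Then I'll take the one with fewer errors, at a cutoff that leaves enough data for mapping, and confirm that the linkage groups match the poplar chromosomes.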